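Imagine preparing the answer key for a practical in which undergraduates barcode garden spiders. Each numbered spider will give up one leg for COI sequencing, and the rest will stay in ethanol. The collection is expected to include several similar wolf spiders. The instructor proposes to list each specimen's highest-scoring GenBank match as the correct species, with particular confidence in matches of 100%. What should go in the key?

A database record joins two separately produced things, a sequence and a name. BLAST compares only sequences, so its score cannot verify the name. Indeed, the tick Ixodes acuminatus has 16S identical to that in JN248424.2, a whole mitogenome called I. ricinus. Since identity stops at 100%, no threshold rejects such a match. Whether any of these spiders is similarly affected has to be checked.

A name therefore needs independent witnesses. Collect several separately identified records of the species, and ask whether the hit belongs among them.

Next, an unsequenced species cannot compete for first place. So search for COI from every plausible garden species, under old names too, and include several such records for each.

Finally, only the amplified stretch connects spider to record. Align specimens, hits and references over exactly that stretch, and compute a bootstrapped maximum-likelihood tree.

The key follows. Give a species where specimen and hit both fall with its independent representatives and the alternatives are present. For any other spider, keep the voucher for morphology and a second marker, and award full marks for a provisional name.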